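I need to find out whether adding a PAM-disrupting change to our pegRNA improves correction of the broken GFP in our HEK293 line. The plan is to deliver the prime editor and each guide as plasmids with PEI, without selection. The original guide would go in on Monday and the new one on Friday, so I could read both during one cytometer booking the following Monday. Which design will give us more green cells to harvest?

Most people would simply compare Monday's percentages. But that sets day seven against day three, and in unselected HEK293 cultures the corrected fraction falls considerably after 72 hours, especially with PEI, although the edit is permanent and recovered cells grow normally. My new guide could win on timing alone.

Switching to TransIT-LT1 will raise editing and shrink that loss without removing it, so the schedule must change too. I'll transfect both designs together in replicate, read them at 72 hours and on harvest day, and choose by the harvest values.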